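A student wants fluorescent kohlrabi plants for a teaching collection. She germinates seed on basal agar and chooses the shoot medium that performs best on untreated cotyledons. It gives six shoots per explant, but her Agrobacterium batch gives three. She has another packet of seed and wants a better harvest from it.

Her medium was chosen without infection, which itself suppresses regeneration.

**1. How should she retune it?**
She should test higher NAA on infected explants at fixed cytokinin, because infection can increase auxin needs.

**2. When should she try the immunity dampener tenoxicam?**
She should supply 50 µM during germination only. Chinese cabbage gains roughly a third more shoots this way, but nothing from treatment during co-cultivation or shoot induction.

**3. Will kohlrabi respond?**
Evidence is sparse and species differ, so she should compare each timing against solvent, counting shoots per explant.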